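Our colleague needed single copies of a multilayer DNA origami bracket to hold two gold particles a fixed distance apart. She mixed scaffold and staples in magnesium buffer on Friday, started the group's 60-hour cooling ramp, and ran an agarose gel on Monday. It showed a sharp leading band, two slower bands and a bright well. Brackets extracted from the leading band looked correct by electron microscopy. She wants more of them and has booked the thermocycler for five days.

Five days will probably make this worse. Even complex origami can fold in 1–4 hours within a narrow window, sometimes above 60 °C, and further warmth appears mainly to let finished objects stick together. She should denature the mixture at 67 °C and cool it in 1 °C steps, recording light scattering for 30 minutes at each. Large rises mark the window, and plateau times set the dwells. She should then denature fresh mixture, anneal only there, and cool quickly to 4 °C. The evidence is qualitative, so she should compare both preparations on a gel.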